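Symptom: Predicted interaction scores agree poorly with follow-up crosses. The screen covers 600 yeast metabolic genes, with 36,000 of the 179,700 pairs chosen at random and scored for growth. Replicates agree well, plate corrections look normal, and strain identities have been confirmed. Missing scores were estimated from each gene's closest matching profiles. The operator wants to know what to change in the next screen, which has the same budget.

Likely cause: Matching profiles requires shared measured partners, and under scattering these shrink with coverage squared. Here, two genes share only about 600 × 0.2², or 24.

Remedy: When half or more of the pairs will go unmeasured, try crossing a random panel against every gene. A 60-gene panel costs 34,170 crosses and supplies 60 shared partners. Spend what remains on random nonpanel pairs used only for validation.

Check: The benefit is inconsistent among laboratories. First mask a similar dense map repeatedly to 20% coverage under both layouts, and compare prediction accuracy.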